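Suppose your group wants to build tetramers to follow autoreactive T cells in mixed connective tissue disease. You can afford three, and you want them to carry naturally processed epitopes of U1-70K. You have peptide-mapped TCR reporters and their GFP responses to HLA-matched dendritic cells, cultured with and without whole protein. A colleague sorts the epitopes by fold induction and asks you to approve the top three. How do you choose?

Before you order anything, look at the denominator. U1-70K is a splicing protein, and dendritic cells make their own. If they already display an epitope, its reporter may light up in the control well and gain little from feeding. Your ranking could put a naturally displayed epitope last, and your patient study would never count the cells that see it.

So go back to the bench. Put HLA-blocking antibody on unloaded cells, with an isotype control beside it, and do the same for loaded cells. Then repeat with that donor's monocytes or PBMCs. They present less strongly, which may let the effect of added protein show.

Now make two subtractions. Loaded minus unloaded tells you what feeding contributed. Unloaded isotype minus unloaded blockade tells you how much HLA-dependent recognition was there already. Shortlist epitopes with a blockable loading response on any presenter, and keep those with high, blockable baselines in contention.

We don't know how frequent such baselines are, and alloreactivity or cross-reactivity can mimic them. Before buying a tetramer on that evidence, test donors sharing only the restricting allele and knock down U1-70K.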